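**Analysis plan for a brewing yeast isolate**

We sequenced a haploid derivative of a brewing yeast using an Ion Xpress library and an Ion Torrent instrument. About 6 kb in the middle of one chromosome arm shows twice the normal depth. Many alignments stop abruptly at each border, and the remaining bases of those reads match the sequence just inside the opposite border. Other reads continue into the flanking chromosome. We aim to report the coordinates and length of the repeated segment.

The usual approach is to place each boundary where alignment edges pile up beside a coverage step. Its flaw appears at the physical ends of a molecule, such as a phage chromosome with terminal repeats. If an Ion Torrent library underrepresents terminal DNA, both signals can move inward together, sometimes by roughly 75 bp, and the ends remain approximate until run-off Sanger sequencing fixes them.

Our segment is internal, and reads continue through its boundaries. The alignments stop because the reference lacks a junction present in the sample. There is no molecular end here from which DNA could be lost, so we will use the usual approach.

1. We will map the reads with soft clipping enabled, retain split alignments and calculate depth at every base.
2. We will divide mean depth over the following 100 bp by mean depth over the preceding 100 bp. A local maximum above 1.8 and a later minimum below 1/1.8 will identify the borders, provided that one window at each exceeds 1.8 times the nuclear genome mean.
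3. We will count clipped alignment edges by position and select the strongest peak near each border.
4. We will build a consensus of the split reads from both strands, checking that it joins the end of the segment to its beginning, as a tandem duplication requires.
5. We will take the breakpoints from that consensus. If the two borders share a few identical bases, we will use the leftmost equivalent placement and record the shared length.
6. We will calculate the unit length as the last coordinate minus the first plus one, and estimate copy number from depth relative to the flanks.

The report will give these coordinates and this length as measured values. They need no outward allowance or run-off sequencing, because the reads already contain the bases on both sides of each boundary.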